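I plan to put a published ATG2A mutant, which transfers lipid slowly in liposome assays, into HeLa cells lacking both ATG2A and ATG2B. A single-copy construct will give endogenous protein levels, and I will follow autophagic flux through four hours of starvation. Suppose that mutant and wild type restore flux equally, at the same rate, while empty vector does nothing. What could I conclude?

The usual objection is that overexpression can compensate for a weak protein, but you will be working at endogenous levels.

A subtler issue is the use of a mutation to isolate one activity. Activities built into the same structure can be lost together, so that one is blamed for their combined absence. Some ATG2A transfer mutants reportedly also tether membranes poorly, even though they may look properly expressed and localised. Their failure to rescue therefore cannot, alone, show that transfer is required.

That mistake needs a cellular defect to misattribute, and your supposed result contains none. Whatever the substitutions do to tethering, enough remains for the response you measure. Read the rescue in the ordinary way, without adding a tethering assay: this mutant supports normal starvation-induced flux under your conditions, despite its slow transfer in vitro.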